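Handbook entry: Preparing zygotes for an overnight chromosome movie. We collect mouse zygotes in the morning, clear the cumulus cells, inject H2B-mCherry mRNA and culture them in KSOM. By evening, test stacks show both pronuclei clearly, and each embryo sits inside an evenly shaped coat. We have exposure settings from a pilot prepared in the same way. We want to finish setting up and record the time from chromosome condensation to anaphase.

A hastily adapted protocol would add an acid treatment that these embryos do not need. Dissolving the zona pellucida with acid Tyrode's is reported to brighten mouse zygotes considerably when they take up SPY555-DNA and SPY620-Actin from the medium. Here the label is translated from injected mRNA inside the cell, so no dye has to cross the zona. Set up as usual.

1. Leave the zona on, because removal would make the embryos sticky and fragile with no expected gain in signal.
2. Place them in equilibrated medium under mineral oil at 37°C in 5% CO₂, which limits evaporation and keeps temperature and pH steady.
3. Load the pilot settings. They are a sound starting point because the pilot embryos had the same preparation.
4. Check that the brightest embryo leaves room below saturation, since expression varies and chromatin becomes brighter as it condenses.
5. Start recording, and keep some siblings in the incubator so that you can check whether imaging delays cleavage.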